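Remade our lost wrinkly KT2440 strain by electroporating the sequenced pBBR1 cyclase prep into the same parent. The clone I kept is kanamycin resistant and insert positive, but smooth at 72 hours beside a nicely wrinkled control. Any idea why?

Most likely your clone has a damaged plasmid that still gives resistance and passes PCR. Electroporation may rearrange some pBBR1 cyclase plasmids in P. putida, and costly high c-di-GMP favors broken copies. Less likely, that clone has a chromosomal mutation affecting matrix production.

1. Remake the strain by triparental mating with an E. coli donor and a pRK600 helper. Streak about 50 exconjugants beside the control on kanamycin, including small colonies, since the biggest may be nonproducers. If most wrinkle, freeze two or three promptly and move on. If mating isn't possible, screen six to eight more transformants and verify the plasmid in those you keep.
2. If you want the cause, digest or sequence the smooth clone's plasmid, or mate it into fresh parent via E. coli. Smooth exconjugants implicate the plasmid, while wrinkled ones implicate the old host.
3. If all the new clones are smooth, resequence the whole prep, and try plasmid from the wrinkled control, if it is the same construct, in freshly streaked parent.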